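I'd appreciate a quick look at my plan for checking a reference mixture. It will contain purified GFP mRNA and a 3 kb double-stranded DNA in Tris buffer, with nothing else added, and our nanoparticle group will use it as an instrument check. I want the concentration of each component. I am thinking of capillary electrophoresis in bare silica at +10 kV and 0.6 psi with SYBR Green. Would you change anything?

Keep your normal-polarity settings. The reason to coat the capillary and reverse the voltage is that free plasmid can disappear under the peak of DNA-loaded lipid nanoparticles. Your tube contains only two nucleic acids and buffer, so there is no particle peak to conceal either, and mRNA and double-stranded DNA separate in the ordinary mode.

Make up 25 mM Tris at pH 8.0 with 1:10,000 SYBR Green, using RNase-free water, and stain each sample with 10% v/v of 1:100 dye. Inject a blank, then each component alone to assign its position, and then the mixture. Keep the injection and staining time the same throughout.

Prepare a separate dilution series for each nucleic acid in your sample buffer, since the dye responds differently to RNA and DNA. Read each area against its own curve, correct for dilution, and repeat the injections to estimate precision. There is nothing to disrupt, so you need no propanol step. Go ahead at +10 kV and 0.6 psi and report the two concentrations.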